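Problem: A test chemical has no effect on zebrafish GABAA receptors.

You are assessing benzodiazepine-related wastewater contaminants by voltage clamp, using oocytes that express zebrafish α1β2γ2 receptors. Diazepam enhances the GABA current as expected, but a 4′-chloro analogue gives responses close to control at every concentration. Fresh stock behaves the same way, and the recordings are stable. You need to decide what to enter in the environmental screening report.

Possible cause: The chemical may potentiate through the classical benzodiazepine site and inhibit elsewhere, leaving little net change. A 4′ halogen makes this more plausible, and repeating the same assay cannot expose it.

Action: Record the whole curve, about 1–3000 nM, with and without 3 µM flumazenil. Use EC10 GABA, pre-apply both drugs, and verify that flumazenil abolishes diazepam's effect on the fish receptor. Change oocytes if washout is poor.

Calculate B = I(GABA + flumazenil + chemical) / I(GABA + flumazenil). Correct against time-matched controls, because rundown also lowers currents. Accept inhibition if, over at least four independent experiments, B declines with concentration to a plateau whose confidence interval excludes 1.

Reporting: If B falls, enter "no net modulation alone; inhibition unmasked by flumazenil, consistent with opposing actions." If both curves are flat, enter no detectable modulation and test for silent binding by diazepam competition.

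Evidence for masking is sparse and may not extend to fish. Check with receptors lacking a functional benzodiazepine site, where inhibition should appear without flumazenil.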